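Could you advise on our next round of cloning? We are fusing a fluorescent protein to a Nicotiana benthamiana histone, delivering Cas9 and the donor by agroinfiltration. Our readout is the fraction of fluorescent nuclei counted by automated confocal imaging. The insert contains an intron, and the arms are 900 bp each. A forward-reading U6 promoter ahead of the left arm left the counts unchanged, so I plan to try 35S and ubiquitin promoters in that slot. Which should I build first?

Keep U6 and build a donor with it outside the right arm, reading backward through the insert. A donor promoter can be useless at one end yet raise knock-in severalfold from the other. Swapping promoters within your existing slot would leave that possibility untested, whatever instrument scores the result. Early termination by polymerase III is no reason to switch, because opening the duplex may not need a complete transcript.

Image the new donor alongside your left-end and promoterless versions. Keep Cas9 and the guides identical, with guide sites around each whole module so that any promoter is released with its donor. Score at about two days with fixed imaging thresholds, in at least three independent experiments. Within each experiment, divide each donor's fluorescent fraction by that of the promoterless donor.

Take the best design forward, and verify events by sequencing both junctions from outside the arms. Only if neither placement helps would I consider another promoter class. Evidence favoring the right end is narrow and the mechanism is unproven, so let your own counts decide.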